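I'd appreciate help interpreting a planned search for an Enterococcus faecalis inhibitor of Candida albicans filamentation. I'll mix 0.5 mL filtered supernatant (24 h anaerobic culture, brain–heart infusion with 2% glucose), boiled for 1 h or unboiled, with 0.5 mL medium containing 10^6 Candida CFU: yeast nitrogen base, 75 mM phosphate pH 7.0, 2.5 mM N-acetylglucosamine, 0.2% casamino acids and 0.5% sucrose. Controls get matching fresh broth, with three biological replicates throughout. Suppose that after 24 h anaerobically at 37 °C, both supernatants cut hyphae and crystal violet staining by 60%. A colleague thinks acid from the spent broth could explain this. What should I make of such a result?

Let's follow the glucose. At 2%, it is about 110 mM, and E. faecalis ferments it mainly to lactic acid, typically stopping near pH 4.5 with roughly 80–120 mM formed. That acid passes through the filter and, being barely volatile, survives boiling. Heat resistance therefore cannot distinguish it from a stable peptide.

Could your buffer absorb it? Mixing leaves 37.5 mM assay phosphate, only about half of which can accept a proton, against roughly 40–60 mM acid. Allowing for the broth's own buffering, I'd estimate a starting pH of 5–6, while controls start near 7. That is enough to favour yeast growth over hyphae. Yeast cells also wash away more readily, so lower crystal violet staining could be the same effect measured twice. Nutrient depletion might contribute, but the fresh assay medium makes it a lesser concern.

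Your colleague's explanation is the likeliest, and the 60% reduction would not yet demonstrate a specific inhibitor. Measure the mixtures' pH at the start and end. Compare supernatant neutralized to the control's pH with fresh broth acidified with lactic acid to the supernatant's pH, and include lactate-matched neutral broth. Pursue an inhibitor if suppression survives neutralization and exceeds that in the lactate control.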